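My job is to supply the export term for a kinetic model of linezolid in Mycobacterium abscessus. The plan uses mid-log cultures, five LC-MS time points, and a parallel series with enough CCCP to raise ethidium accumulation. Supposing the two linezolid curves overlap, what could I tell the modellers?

I'd be treating an inhibitor's effect as the size of a process, having confirmed inhibition only with a substitute cargo. Whatever the inhibitor misses for the real cargo then gets counted as nonexistent. Overlapping curves would tempt me to set proton-driven export to zero and credit any remaining export to ATP.

That would be unjustified. Linezolid can ignore a CCCP dose that ethidium responds to, although knockdown evidence implicates a pump from a proton-driven family. The cause is unsettled, so I have no correction factor either. I could report only "no detectable CCCP effect".

Before assigning the term, I'll knock down candidates across families for 18–24 hours and fix half of each culture (4% paraformaldehyde, one hour). After four hours in 20 µM linezolid, an excess over undepleted cells that appears only in the live half would suggest efflux. Then I'll add back active or inactive transporter at similar levels, and link the term to that protein only if the active form alone removes the excess.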